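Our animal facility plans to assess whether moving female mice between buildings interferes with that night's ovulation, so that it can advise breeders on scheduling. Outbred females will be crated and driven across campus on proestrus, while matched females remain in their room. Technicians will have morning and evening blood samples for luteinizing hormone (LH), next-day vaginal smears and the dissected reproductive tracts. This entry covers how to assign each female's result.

Most people would nick each ampulla and record a failure if nothing came out, especially with flat evening LH. That can misclassify a mouse. After proestrous stress, most females without a surge have no oocytes, but an occasional one has them beyond the ampulla. This is known from very few mice of one strain exposed to a new cage, restraint and predator odor. Use these steps to check whether it occurs in our stock after a move.

1. Dissect about 16 to 17 hours after the expected LH peak. Take each oviduct with its ovary and a stub of uterus, so that neither end is lost.
2. Inspect the unmoved females. Swollen ampullae with cumulus-enclosed oocytes confirm that the session is properly timed.
3. In buffered saline, puncture every swollen ampulla and count its contents. Any oocytes establish ovulation.
4. If an ampulla is unswollen or empty, work along the entire oviduct with fine needles, opening every loop. This is the essential step, because it recovers oocytes that a puncture misses. Do it for every batch, even if earlier batches had none lower down.
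5. Write down oocyte numbers and positions. Flag damaged oviducts, which may have lost their contents.
6. Give the surge its own score. The mean plus three standard deviations of proestrous morning LH is a workable threshold. Stressed mice occasionally have oocytes without a detected surge, or none with LH just over the threshold.
7. Keep the smear out of the ovulation decision. It reflects estradiol and can look estrous without ovulation.
8. Distinguish females with ampullary oocytes from those with oocytes further down, and mark the latter "timing unconfirmed". Early ovulation and faster passage through the oviduct are both possible, and neither is established.
9. Assign "no ovulation detected by collection" only when both oviducts have been opened fully and contain nothing.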